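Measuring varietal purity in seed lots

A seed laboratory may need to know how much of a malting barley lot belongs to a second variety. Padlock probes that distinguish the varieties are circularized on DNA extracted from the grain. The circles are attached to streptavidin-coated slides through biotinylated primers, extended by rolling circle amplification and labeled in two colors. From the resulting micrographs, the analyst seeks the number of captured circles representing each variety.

The accuracy of this count depends on the amplification mixture. With conventional buffer alone, products lie spread out on the coating, weakly fluorescent and with several peaks apiece. One molecule may therefore register as none, one or several. The remedy is to amplify in 15% PEG 4000, made by supplying three tenths of the reaction volume as a 50% stock. Each captured circle then yields approximately one bright, round spot, which keeps its shape after washing. Compaction oligonucleotides are a poor alternative because they leave far fewer countable products.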